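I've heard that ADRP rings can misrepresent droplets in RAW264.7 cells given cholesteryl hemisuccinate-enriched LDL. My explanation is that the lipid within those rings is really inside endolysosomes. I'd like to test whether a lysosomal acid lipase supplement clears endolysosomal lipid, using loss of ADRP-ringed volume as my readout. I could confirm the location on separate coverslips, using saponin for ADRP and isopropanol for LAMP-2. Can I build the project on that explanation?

Your explanation is the likely one, but it is not established enough to define your readout. These cells do develop both ADRP rings and large LAMP-2-ringed deposits, and storage is probably mostly endolysosomal. However, 0.1% saponin and 60% isopropanol could each favor a different population, with ADRP marking real droplets. Your separate coverslips would not settle that. Results also vary between labs, so you need to check your own cultures.

Find a single permeabilization that demonstrably keeps ADRP, LAMP-2 and Bodipy, and stain them together. Draw profiles through single confocal slices. Both proteins around one lipid core would support your explanation, whereas rings on different structures would mean two pools that might respond differently to the enzyme.

Include acetylated-LDL cells, and first try a LAMP-2 cutoff that leaves their droplets negative. Call only ADRP-positive, LAMP-2-negative structures droplets. Record each class's Bodipy volume and its share of the cell total, listing double-positive and unresolved structures separately.

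Judge the supplement by the change in LAMP-2-enclosed lipid, which addresses your question under either explanation.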